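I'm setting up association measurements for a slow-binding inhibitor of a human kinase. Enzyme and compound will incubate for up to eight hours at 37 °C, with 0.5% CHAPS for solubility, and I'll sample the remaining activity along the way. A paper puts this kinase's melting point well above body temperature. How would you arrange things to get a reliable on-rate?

First establish that the kinase stays folded in your buffer, because gradual unfolding can resemble slow inhibition. Published values can mislead: a scaffolded ancestral SARS-CoV-2 receptor-binding domain melts near 37 °C in 0.75% CHAPS, some twelve degrees under its reported value, although the detergent may not be responsible. Laboratories report detergent shifts in both directions, and CHAPS even stabilises at least one protein. Record melting curves for one kinase preparation, with and without CHAPS, in the same run. Keep 37 °C if melting in assay buffer starts comfortably above it. Otherwise, run the kinetics below that onset.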